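Little signal in a fluorescent peptide assay is easily read as no binding. Yet labelling can make the peptide insoluble, for unexplained reasons, while the unlabelled peptide dissolves and binds. The failure then describes the labelled reagent alone.

A drug fitted with a crosslinker and capture tag can likewise seem to have no preferred RNA. The tag or linker probably gathers other RNAs and buries the signal, since attaching it after crosslinking lets the target stand out.

Whatever their mechanisms, both invite a verdict on a molecule that was only examined in altered form.

Exercise.

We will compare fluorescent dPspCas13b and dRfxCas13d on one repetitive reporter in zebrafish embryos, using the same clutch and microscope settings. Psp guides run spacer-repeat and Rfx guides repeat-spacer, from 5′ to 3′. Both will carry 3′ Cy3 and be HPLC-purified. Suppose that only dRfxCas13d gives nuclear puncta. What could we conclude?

Solution. The guides are our altered molecules, and the seemingly identical alteration affects different parts. It falls on the Rfx spacer but on the Psp repeat, where Cy3 can abolish labelling, probably by spoiling folding or recognition. The comparison is therefore biased against dPspCas13b. We could say that the Rfx combination works, but couldn't rank the proteins.

We needn't replace the carrier or delay labelling, as in the earlier cases. Instead, modify each guide at its free spacer end, 5′ for PspCas13b and 3′ for RfxCas13d, leaving both repeats native. Include unmodified and non-targeting guides for each protein. Titrate the proteins separately, because extra dPspCas13b adds background whereas extra dRfxCas13d helps, and then compare signal-to-noise in the protein channel.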